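**Study guide: Neighbours in the signal**

A hasty reader would take the high-lifetime rim in a Flipper-TR image as membrane tension caused by protrusion. But this probe reads higher in free membrane than in membrane stuck to glass, and the optical slice at a cell's edge probably includes free membrane curving upward. The rim therefore exaggerates protrusive tension.

Protein in the supernatant of permeabilized cells invites a similar mistake. It seems to be free in the cytosol, but some is enclosed in small vesicles that only ultracentrifugation removes. Each measurement merges its subject with something close by.

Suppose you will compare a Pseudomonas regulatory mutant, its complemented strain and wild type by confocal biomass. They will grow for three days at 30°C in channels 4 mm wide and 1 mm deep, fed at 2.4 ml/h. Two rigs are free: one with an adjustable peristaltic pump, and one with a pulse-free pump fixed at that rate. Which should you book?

The parts match as follows.

| Case | Subject | Also counted |
|---|---|---|
| Tension probe | Adhered membrane | Probably upcurving membrane |
| Supernatant | Free protein | Vesicle cargo |
| Flow cell | Attached biofilm | Settled cells and loose clumps |

At roughly 1 mPa of wall shear, loose cells can remain and make a severe defect look partial. The size of this error isn't established. Unlike the rim, they occupy no predictable zone that you could exclude, so they must be physically removed, like the vesicles.

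Book the adjustable pump, because you need a final flush.

- Calibrate it on spare wild-type channels, raising the flow until drifting cells vanish and biomass stabilises without tearing.
- Use the same rate and duration for all three strains, with medium at 30°C.
- Confirm that the wild-type and complemented biofilms withstand it.
- Restore the growth flow and add SYTO 9 and propidium iodide. Accept mutant clumps as biofilm only if they remain attached and are viable.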